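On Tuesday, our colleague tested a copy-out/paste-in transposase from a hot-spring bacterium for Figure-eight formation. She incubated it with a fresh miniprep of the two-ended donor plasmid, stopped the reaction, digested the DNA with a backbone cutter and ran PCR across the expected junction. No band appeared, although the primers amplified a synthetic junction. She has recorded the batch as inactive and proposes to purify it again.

The digest came too late to support that verdict. Miniprep DNA is mostly supercoiled, which can suppress end joining even by a transposase that prefers supercoiled targets for integration. Digestion after stopping cannot create missing junctions. She should cut once in the backbone, leaving the ends and flanks intact, clean up the DNA, and only then add the same protein. Equal uncut donor and a no-protein tube should run alongside. The effect is known from just one enzyme, so this comparison is her check on whether it applies before she spends time repurifying.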